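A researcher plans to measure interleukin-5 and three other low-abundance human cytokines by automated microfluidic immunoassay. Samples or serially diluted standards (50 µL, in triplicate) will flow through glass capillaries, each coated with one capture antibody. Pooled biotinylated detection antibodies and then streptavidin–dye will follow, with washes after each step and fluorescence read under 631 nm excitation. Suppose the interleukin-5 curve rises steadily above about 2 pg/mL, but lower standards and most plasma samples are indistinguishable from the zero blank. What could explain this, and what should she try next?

I notice that the standards flatten too, so plasma interference can't be the whole explanation. The rise above 2 pg/mL tells me the antibody pair works, but something hides smaller signals.

What does the zero contain? It lacks cytokine, yet receives all four biotinylated detection antibodies. Any of them sticking to the glass or interleukin-5 capture antibody will recruit dye, so four antibodies contribute background while only one contributes useful signal. I might expect blank subtraction to cancel this, but it removes only the average, leaving the variation between capillaries. A few-fold increase in that noise could turn a sub-picogram-per-millilitre limit into 2 pg/mL. Glass fluorescence could also set a floor, though I'd expect less of that under red excitation.

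Nor is plasma equivalent to standard diluent. Its proteins can reduce both background and recovery, so matching the blank doesn't establish absence. Still, interleukin-5 is often around or below this level, so I needn't invoke severe suppression.

My leading explanation is low natural concentrations hidden by nonspecific background, made worse by pooling the detection antibodies. I'd have her run zeros and roughly 0.1 to 5 pg/mL standards with the pool, with interleukin-5 detector alone at the same concentration, and with no detector. If the single detector lowers the blank and resolves lower standards, she should deliver each detector separately to its matching capillary. If background persists without detector, omitting the dye will distinguish conjugate sticking from optical background. She should then check spiked plasma, meanwhile reporting those samples as below detection.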